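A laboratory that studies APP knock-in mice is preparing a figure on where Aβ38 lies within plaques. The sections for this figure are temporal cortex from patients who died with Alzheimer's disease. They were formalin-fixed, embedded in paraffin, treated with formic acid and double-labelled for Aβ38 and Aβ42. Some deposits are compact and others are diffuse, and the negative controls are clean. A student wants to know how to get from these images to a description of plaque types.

Start by establishing whose plaques went through the processing. An image shows the original deposit as altered by fixation and retrieval, so its shape reflects biology to the extent that it survives both. Knock-in mouse plaques can turn hazy after paraformaldehyde and formic acid, possibly because they are weakly fixed, and so they call for Bouin's or Davidson's fluid. These sections are human, and human plaques tolerate the routine treatment. It follows that the usual reading applies. Keep the protocol, image at constant settings, classify deposits as compact or diffuse, and describe where each peptide lies.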